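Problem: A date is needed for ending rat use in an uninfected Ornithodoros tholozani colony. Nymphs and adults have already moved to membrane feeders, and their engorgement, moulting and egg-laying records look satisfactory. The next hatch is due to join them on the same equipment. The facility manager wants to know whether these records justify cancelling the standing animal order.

Assessment: Those records leave out the meal on which replacement of the colony depends. Larvae of this species feed poorly through membranes, probably because they are so small. Older ticks could thrive for months while no new nymphs appear.

Action: Establish larval feeding by immersion before fixing a date.

1. Keep hatchlings in darkness at 25°C and 80% relative humidity until they are 14–32 days old.
2. Obtain heparinized bovine blood, up to a week old and PCR-negative for Borrelia.
3. Immerse five larvae in 100 µL per 1.5 mL conical tube, overnight in a 35°C bath.
4. Remove the blood, wash three times with phosphate-buffered saline, and dry on tissue.
5. Return engorged larvae to holding conditions, one per ventilated tube, and retry the others after a week.

Decision: Immersion time has not been optimized, so log it for a few tubes first. Expand when first-stage nymphs emerge, and cancel the order once their numbers meet your replacement needs. Confirming a complete life cycle takes roughly 8–18 months.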